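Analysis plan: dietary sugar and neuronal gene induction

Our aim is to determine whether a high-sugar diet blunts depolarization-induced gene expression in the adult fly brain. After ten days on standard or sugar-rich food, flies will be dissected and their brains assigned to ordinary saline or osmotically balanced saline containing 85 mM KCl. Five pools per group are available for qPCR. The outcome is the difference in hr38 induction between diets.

Treated brains and their saline controls will be lysed after 90 minutes of continuous incubation, with freshly dissected brains providing a baseline. We will not adopt the hour customary for optogenetic or thermogenetic work, because KCl induces these genes more slowly. At that point hr38 would have shifted by little more than one cycle, leaving scant room to detect blunting.

We will compare the KCl-minus-saline difference in normalized Ct between diets. Since the best time is not firmly established, spare brains will first be checked at 60, 90 and 120 minutes.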